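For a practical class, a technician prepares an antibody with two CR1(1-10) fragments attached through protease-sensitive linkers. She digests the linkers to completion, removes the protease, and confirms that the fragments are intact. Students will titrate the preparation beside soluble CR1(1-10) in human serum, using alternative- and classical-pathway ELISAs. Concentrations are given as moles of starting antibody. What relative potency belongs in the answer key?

**1. What would a hasty prediction get wrong?**

It would promise a 6- to 12-fold alternative-pathway advantage. That arises when two CR1 units share one antibody, probably because they bind neighboring C3b molecules together.

**2. Can that happen here?**

No. Complete digestion has separated the units, so binding by one cannot position the other. Each starting antibody simply supplies two monomers.

**3. What should the key say?**

Counting domains is correct. Calculate IC50(monomer)/IC50(preparation) on the same plate at matched serum dilution, and expect about two in both pathways, or one per mole of released fragment.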